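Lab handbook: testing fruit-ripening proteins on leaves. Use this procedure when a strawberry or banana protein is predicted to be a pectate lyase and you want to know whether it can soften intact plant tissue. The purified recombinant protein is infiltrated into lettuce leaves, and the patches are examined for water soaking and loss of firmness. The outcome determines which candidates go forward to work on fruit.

1. Determine the pH optimum. Assay the protein on 0.2% polygalacturonic acid with 0.1 mM CaCl2, in acetate, Tris and glycine buffers covering pH 3.8 to 10. Read at 235 nm against blanks lacking protein, since the lyase products absorb there.

2. Dialyze into a phosphate-free buffer near the optimum. Do not rely on PBS alone, which can make a strongly macerating nematode pectate lyase look almost harmless on Nicotiana benthamiana. That is not established for fruit enzymes on lettuce, but a false negative would cost us a candidate.

3. Infiltrate at a starting concentration of 0.3 to 0.5 mg/mL, beside the same buffer without protein. Acidic or alkaline solutions may injure lettuce by themselves.

4. If protein allows, add a PBS sample and its control. This shows whether the buffer matters for your protein.

5. Inspect at five hours, two days and seven days, and log the buffer with each score so that others can interpret it.

6. Advance candidates that soften tissue more than their controls. Retest near the optimum any that failed only in PBS.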